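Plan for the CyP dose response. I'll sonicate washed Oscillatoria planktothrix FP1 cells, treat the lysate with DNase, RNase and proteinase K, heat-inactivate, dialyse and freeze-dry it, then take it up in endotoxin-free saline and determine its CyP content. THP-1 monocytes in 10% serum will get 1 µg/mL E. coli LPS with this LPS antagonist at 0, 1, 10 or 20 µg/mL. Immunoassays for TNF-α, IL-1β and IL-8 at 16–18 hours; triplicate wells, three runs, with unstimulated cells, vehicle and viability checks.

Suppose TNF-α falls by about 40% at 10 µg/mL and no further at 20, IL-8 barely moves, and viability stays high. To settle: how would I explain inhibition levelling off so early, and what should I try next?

The obvious reading is that CyP is only a partial antagonist. However, simple competition at TLR4–MD-2 should give more inhibition at 20 µg/mL, although one doubling is a short range.

Could the preparation itself be stimulating the cells? A little stray endotoxin would add almost nothing to 1 µg/mL LPS. But this is a digested whole lysate, and lipopeptides and peptidoglycan can survive the enzymes, heat and dialysis. They signal through TLR2 or NOD receptors, which CyP would not block, and they rise with every dose. Added stimulation could offset added inhibition, flattening TNF-α and sustaining the readily induced IL-8. Neither vehicle nor viability controls would reveal this.

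Next, run the preparation alone at 1, 10 and 20 µg/mL, with and without TLR2 blockade. If it induces cytokines, purify by phenol re-extraction and repeat. If it is silent, titrate LPS down to 10–100 ng/mL, since IL-8 may be saturated.

Co-purified stimulants are the leading explanation, pending that control, and the plateau cannot be taken as CyP's own limit.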